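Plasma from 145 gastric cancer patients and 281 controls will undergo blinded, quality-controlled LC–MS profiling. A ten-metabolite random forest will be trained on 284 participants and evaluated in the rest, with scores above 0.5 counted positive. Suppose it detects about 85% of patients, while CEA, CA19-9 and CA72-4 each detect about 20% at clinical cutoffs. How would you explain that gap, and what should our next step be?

The first thing I'd check is whether the model buys sensitivity by calling too many people positive, since clinical marker cutoffs are set for high specificity. For that to explain the whole gap, it would probably have to flag half or more of your controls. A forest trained on about two-thirds controls and cut at 0.5 is unlikely to do so, because uninformative features would push it towards calling people negative. Your roughly 94 held-out controls can settle this immediately. With about 48 held-out patients, the sensitivity is uncertain by roughly ten percentage points, far less than the 65-point gap.

If the panel later failed despite clean blinding and quality control, I would work back to recruitment and the blood draw. Patients may differ from controls in fasting, weight loss, medication or time before plasma separation. The instrument would measure those differences faithfully, and the test set would share them with the training set. Some inflation is common in case-control studies, but explaining the entire gap would require strong systematic differences, and nothing you describe establishes those. Collection records and performance in early-stage, weight-stable patients would be informative.

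The likeliest explanation is that the panel really does discriminate better in this cohort. CEA, CA19-9 and CA72-4 depend on tumours producing and shedding enough of particular antigens, which many gastric cancers do not, especially early on. Sensitivities near 20% are therefore unsurprising, while ten metabolites can pool several tumour and host responses. Report specificity alongside sensitivity, and compare the panel with the three markers, singly and combined, at matched specificity. Then freeze the assay, model and threshold and validate them at another centre, drawing blood under one protocol before endoscopy and including people with gastritis, ulcers and early cancers. Expect some loss of performance there, and calculate predictive values at that population's prevalence.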